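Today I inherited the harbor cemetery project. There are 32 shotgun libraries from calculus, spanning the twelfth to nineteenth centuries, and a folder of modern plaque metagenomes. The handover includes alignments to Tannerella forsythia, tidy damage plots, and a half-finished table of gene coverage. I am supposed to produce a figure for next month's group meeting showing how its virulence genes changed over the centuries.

If I simply finish that table, I could draw a rise in virulence that never happened. Calculus this old often contains *Candidatus* Tannerella abscondita, whose reads settle on the *T. forsythia* reference while leaving prtH and forsylisin empty. Both species still exist, but more of the sister among my older samples would look like gene gain. The damage plots cannot tell them apart, so identity comes first.

1. I'll assemble each sample de novo and bin it separately. My cutoff is at least 50% completeness with under 10% contamination, though I'd prefer 90% and 5%.
2. I'll gather isolates and ancient and modern assembled genomes from all of *Tannerella*. Using only named species could hide the relative I need to find.
3. I'll run dRep at 95% average nucleotide identity, then see whether the clusters are clades with both universal and species-derived markers. Everything else rests on this. I'll distrust poor singletons and consider merging clusters at 93–95% if the trees intermix them.
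4. I'll plot completeness and contamination beside the tips, in case genomes are grouping by quality.
5. Now I can pick references. I'll map against all cluster representatives at once, flag mixtures, and make one SNP alignment per species. Unassembled samples get provisional labels.
6. I'll annotate everything the same way, build a pangenome, and follow gene frequencies through time within each species. Finding a gene in relatives from other hosts would favor loss over recent gain.
7. I'll check absences against reads, especially for KLIKK proteases such as forsylisin, which assemble erratically. Genes around 35% GC may drop out either way, so those stay uncertain.
8. I'll revisit samples with excess SNPs or shared gaps, without naming a species from gaps alone.

The figure gets one panel per species. Any trend seen only after pooling reflects sampling, and I won't label either species harmless.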